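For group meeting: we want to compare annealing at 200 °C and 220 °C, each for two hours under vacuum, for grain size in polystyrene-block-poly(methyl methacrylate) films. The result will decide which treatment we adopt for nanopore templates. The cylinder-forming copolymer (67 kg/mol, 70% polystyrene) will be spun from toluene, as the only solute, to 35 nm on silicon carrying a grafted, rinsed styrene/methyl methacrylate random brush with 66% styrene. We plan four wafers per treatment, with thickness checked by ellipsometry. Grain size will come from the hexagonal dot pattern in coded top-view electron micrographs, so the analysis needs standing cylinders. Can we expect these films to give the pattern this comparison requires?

The comparison depends on cylinders standing at both temperatures, so neither interface can strongly favour one block. At the substrate, bare oxide would attract PMMA and lay the cylinders down, but the grafted brush screens it, and rinsing removes loose chains that might migrate into the film. Its 66% styrene content is somewhat above the neutral value for symmetric lamellae. However, the balance shifts towards styrene for a polystyrene-rich cylinder former, so this composition suits the copolymer.

At the free surface, polystyrene has slightly lower surface energy at modest annealing temperatures, which can favour lying cylinders. That difference becomes very small around 200 to 220 °C, so neither treatment should impose a strong preference. The copolymer is the only solute, leaving no additive to segregate and upset the balance, and residual toluene will escape so thin a film early in the anneal.

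Thickness could still work against the pattern, but a 67 kg/mol copolymer should have a cylinder spacing of roughly 35 to 40 nm. The film is therefore about one period thick, where a near-neutral substrate can direct orientation right through it.

Heat also affects segregation and stability. The interaction between these blocks depends only weakly on temperature, so another 20 degrees should not disorder chains of this length. Vacuum suppresses oxidation, and both treatments lie below the range of rapid backbone decomposition. Faster defect removal at 220 °C is expected, and is the effect being measured.

Finally, the electron beam degrades PMMA while imaging it. That can change dot contrast and apparent diameter, but the glassy matrix holds the dot centres in place, and grain size is derived from those positions. Coded images and four wafers per treatment address scoring bias and wafer variation.

These films can be expected to give the hexagonal pattern of standing cylinders under both treatments. I recommend proceeding as planned.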